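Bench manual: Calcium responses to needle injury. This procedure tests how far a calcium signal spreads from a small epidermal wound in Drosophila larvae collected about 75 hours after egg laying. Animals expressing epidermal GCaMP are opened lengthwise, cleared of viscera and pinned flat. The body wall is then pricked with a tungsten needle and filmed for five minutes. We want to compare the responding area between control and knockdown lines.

Make the wound in ordinary physiological saline. Mineral oil is useful when a whole early third instar larva must survive a puncture, because in aqueous buffer its pressurized body regularly expels gut and fat body. These preparations are already open and emptied when the needle arrives. They have no internal pressure and no viscera to lose, and the exposed tissue needs the saline's ions to respond normally.

1. Prepare one batch of hemolymph-like saline for the session and bring it to room temperature. Differences in calcium concentration or temperature can alter the signal.
2. Dissect each larva under saline in a silicone-lined dish. Keep instruments away from the area to be imaged, since stray contact can itself injure cells.
3. Pin the body wall flat with light, even tension. This keeps the field in focus without overstretching the epidermis.
4. Replace the bath with fresh saline to clear debris and material released during dissection.
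5. Allow a consistent settling period, then record a baseline. Reject preparations with persistently bright patches in the field, because those cells may already be damaged.
6. Prick the same segment in each preparation while recording. Use a micromanipulator to keep depth consistent, and stay away from pins and cut edges so that their effects do not overlap the response.
7. Film for five minutes with identical illumination and exposure, keeping the tissue submerged so that it cannot dry.
8. Record unpricked preparations from both lines. These reveal bleaching and any activity caused by dissection alone.
9. Divide the change in fluorescence by baseline fluorescence, and measure the area above a common threshold. Count each larva as one replicate, because neighboring cells do not respond independently.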